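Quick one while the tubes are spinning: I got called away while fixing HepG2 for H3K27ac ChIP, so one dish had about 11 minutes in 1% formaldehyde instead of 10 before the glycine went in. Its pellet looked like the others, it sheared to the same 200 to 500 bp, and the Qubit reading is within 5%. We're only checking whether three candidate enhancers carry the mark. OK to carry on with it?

Yes, carry on. Eleven minutes is well within the normal range for 1% formaldehyde, and H3K27ac ChIP is forgiving of such a small difference. Overfixation would mainly show up as poor shearing or low recovery, and your matching fragment sizes and Qubit readings show neither.

Use the same amounts of chromatin and antibody as for the other dishes, and note the time in your notebook. Read the three enhancers as percent input against IgG and a negative region, with an active promoter such as GAPDH as the positive control. The extra minute won't change whether they score as marked.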